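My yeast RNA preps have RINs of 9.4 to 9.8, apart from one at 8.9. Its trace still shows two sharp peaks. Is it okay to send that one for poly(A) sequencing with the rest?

Yes, send it with the rest. A RIN of 8.9 with two sharp ribosomal peaks is good RNA, comfortably above the 7 or 8 that most facilities require for poly(A) libraries. Degradation matters because poly(A) selection of broken transcripts biases coverage toward the 3′ end, but a gap this small is unlikely to have a noticeable effect. Regrowing and extracting that sample alone could introduce a bigger batch difference than the one you'd be removing.

The usual checks before shipping apply to the whole set:

- Confirm the amount, ideally by Qubit. Around 500 ng to 1 µg at 25 ng/µL or more suits most facilities, but follow their submission sheet.
- Look for an A260/280 near 2.0 and an A260/230 of about 1.8 or higher. A column cleanup will usually fix a much lower value caused by phenol or salt carryover.
- Treat all samples with DNase in the same way, if you haven't already and the facility doesn't do it.
- Ship in nuclease-free water on plenty of dry ice, and keep a few microliters of each at −80 °C as a backup and for later qPCR.

Ask for all the libraries to be prepared in one batch and sequenced as one pool. If they have to be split, spread each condition across the batches. The facility will probably repeat the quality check, and a shift of a few tenths in RIN is normal. I'd only replace the sample if it came back below their cutoff with a clear smear and a shrinking 25S peak.

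When the reads arrive, look at the PCA plot and gene body coverage as you normally would. If that sample sits with its replicates and has similar coverage, as I expect it will, it needs no special treatment in the analysis.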